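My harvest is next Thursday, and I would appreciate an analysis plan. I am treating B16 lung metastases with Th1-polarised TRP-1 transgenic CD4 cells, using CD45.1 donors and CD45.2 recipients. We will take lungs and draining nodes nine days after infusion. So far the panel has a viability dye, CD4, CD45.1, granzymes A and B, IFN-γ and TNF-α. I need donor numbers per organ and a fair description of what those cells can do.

Identify your donors by CD45.1 first, and look at CD4 only within that population. By day nine, a sizeable part of the graft may be CD4-negative, especially in lung. That part tends to be richer in granzymes and better at killing, but poorer at making IFN-γ and TNF-α together. Excluding it would give you low counts, understated cytotoxicity and a flattering polyfunctional percentage.

Before Thursday, retrieve your records of the infusion's purity and CD4 staining. Set aside tumour-bearing mice that received no cells, and add TCRβ, CD8, and B-cell, NK, myeloid and erythroid markers to a checking panel.

At harvest, prepare suspensions without CD4 enrichment. Keep an unstimulated aliquot with counting beads, and restimulate another with TRP-1 peptide and a secretion inhibitor.

For analysis, gate live singlets and draw the CD45.1 boundary using the untransferred mice. Everything inside contributes to your headline numbers. Next, find the CD4-negative fraction, f, for each organ in the unstimulated aliquot, since peptide can pull CD4 down. Present counts, granzymes and cytokines for total donors and both subsets. Any overall frequency equals (1 − f) times the CD4-positive value plus f times the CD4-negative value.

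To validate the negative cells, show that they carry TCRβ, lack the other lineage markers and respond to peptide. Stain CD4 after permeabilisation to see whether it has simply moved inside.

For direct evidence of killing, sort each subset onto an equal mixture of differently labelled MHC-II-positive targets pulsed with TRP-1 or irrelevant peptide. Begin at ten effectors per target for 16 hours. Divide surviving cognate targets by surviving irrelevant targets to get R with effectors and R₀ without. Percent killing is 100 × (1 − R/R₀).

The evidence behind this is narrow, so rely on your own f. Avoid claiming conversion unless the input was stringently sorted, because rare negative cells could have expanded.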